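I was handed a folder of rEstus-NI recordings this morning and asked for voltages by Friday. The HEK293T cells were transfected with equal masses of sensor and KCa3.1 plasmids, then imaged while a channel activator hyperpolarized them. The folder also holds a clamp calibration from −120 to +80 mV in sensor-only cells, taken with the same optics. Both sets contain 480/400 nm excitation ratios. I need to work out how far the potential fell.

These ratios arise because voltage moves the sensor's voltage-sensing domain and changes its fluorescence. I can borrow a calibration provided the added channel leaves that relationship intact. Overexpressed Kir2.1 would compress the response and shift it positive, even without passing ions, and I would need an expression-matched curve.

My cells received KCa3.1, which does not show that interference with rEstus-NI, so the existing calibration is appropriate. I will subtract background, calculate ratios, read voltages within the calibrated range, and report each cell's treated value minus its baseline.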